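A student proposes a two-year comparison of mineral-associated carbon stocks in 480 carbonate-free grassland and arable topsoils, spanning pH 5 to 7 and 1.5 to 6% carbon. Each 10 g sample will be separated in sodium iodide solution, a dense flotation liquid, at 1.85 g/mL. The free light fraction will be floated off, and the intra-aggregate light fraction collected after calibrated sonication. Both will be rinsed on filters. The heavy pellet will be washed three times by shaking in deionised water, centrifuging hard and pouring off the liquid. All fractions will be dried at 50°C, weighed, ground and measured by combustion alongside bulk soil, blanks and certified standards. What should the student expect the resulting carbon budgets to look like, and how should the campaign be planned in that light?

A 10 g sample holds 150 to 600 mg of carbon, probably mostly on fine minerals, so the budget depends on whether those particles stay in the pellet.

Sodium iodide at this density is nearly 8 M. If the pellet retains 5 mL and each wash adds 40 mL, the concentration falls to about 0.9 M, then 0.1 M, then 0.01 M. That leaves under 10 mg of salt, too little to distort the weights. Carbonate is absent, and drying at 50°C should lose little carbon, so I would drop those worries too.

The same dilution series has another consequence. Concentrated sodium displaces much of the calcium and magnesium that bind clay and organic matter together. While the liquid is salty, the clay still flocculates. From general soil chemistry, sodium clays disperse below a few tens of millimolar, particularly when coated with organic matter, and the third wash reaches that range after sonication has already broken the aggregates. Hard spinning will recover coarser clay, but the finest colloids may stay suspended, and dissolved organic matter will not sediment at all. Both get poured away.

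Losing just 200 mg of fine material at 10% carbon removes 20 mg of carbon. For a soil containing 3% carbon, that is 98% mass recovery but only 93% carbon recovery, before counting dissolved losses. Blanks and combustion standards would look perfect. Because the loss should vary with clay, pH and calcium status, it could also mimic or mask a land-use difference.

I therefore expect budgets that fall short, perhaps by 5 to 20%, mainly at the expense of the mineral-associated fraction. I am fairly confident of the direction and much less sure of the size.

Before committing the 480 samples, the student should fractionate a dozen contrasting soils, keeping the spent iodide and each wash for carbon analysis by an iodide-tolerant method. If the later washes carry appreciable carbon, the campaign should use dilute calcium chloride washes, around 10 mM, once those same soils show that this restores recovery.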